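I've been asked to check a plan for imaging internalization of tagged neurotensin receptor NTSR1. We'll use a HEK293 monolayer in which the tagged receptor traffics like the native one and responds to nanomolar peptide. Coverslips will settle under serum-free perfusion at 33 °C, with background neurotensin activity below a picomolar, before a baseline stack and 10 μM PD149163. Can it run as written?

Most people would ask whether the tag disturbs internalization, but this construct traffics normally.

I'm more interested in whether the cells get stimulated while they wait, since a control that treats itself hides the effect of treatment. A protein built to be locked by a crosslinker can act locked without it, probably because its engineered cysteines bond unaided. NTSR1 in brain slices has a similar problem, probably because cutting releases peptide that pulls receptors inside before imaging.

That requires enough ligand to occupy the receptors, though. Our background is at least a thousandfold below the working range, and a perfused monolayer has no cut terminals or deep tissue in which peptide could collect. The baseline will be a fair one.

I'll approve the plan. We'll settle the coverslips in ordinary solution, take the baseline, add agonist and compare the change in puncta with vehicle controls.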